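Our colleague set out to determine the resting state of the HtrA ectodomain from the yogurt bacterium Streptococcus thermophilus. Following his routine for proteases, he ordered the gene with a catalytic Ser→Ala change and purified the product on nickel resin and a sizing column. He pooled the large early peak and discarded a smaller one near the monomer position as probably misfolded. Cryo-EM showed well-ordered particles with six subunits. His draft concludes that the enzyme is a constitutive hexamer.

The work shows that the mutant can form a hexamer, but the conclusion requires a protein he never made. Exchanging the catalytic serine for alanine can convert a monomeric HtrA into mostly hexamers, even with no substrate added. Only one enzyme is known to behave this way, so a direct wild-type comparison must decide his case.

The images cannot decide it, because he selected the large species and cryo-EM largely overlooks such small monomers. The discarded peak may even represent the resting form, as Gram-positive ectodomains need not be trimers or larger.

Above all, he should revert the mutation without altering the tag or construct ends. He should then prepare both proteins under native conditions, this time keeping all peaks. Self-digestion may prove negligible. SDS-PAGE will show whether the wild type is full length, and incubating 10 µM enzyme with 10 µM β-casein at 37°C will show whether it works.

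Next, he should load each protein onto a calibrated column at 10, 50 and 200 µM, watching for earlier elution as concentration rises. He should also span roughly pH 6 to 9 to detect dissociation in acid. An apparent mass around 1.2 times the sequence mass is compatible with a flexible monomer, while unclear ratios call for multi-angle light scattering or ultracentrifugation. Reinjecting individual peaks will reveal whether they exchange slowly enough for handling to determine their proportions.

The revised draft should take its resting state from intact, active wild type without substrate, or remain provisional if that cannot be obtained. A hexamer absent from the wild type should be called mutant-associated. He can explore it through peptide mass spectrometry, refolding and substrate addition, although removing ligands never controls for the substitution itself. His structure may still be relevant to the substrate-bound or membrane-anchored enzyme.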